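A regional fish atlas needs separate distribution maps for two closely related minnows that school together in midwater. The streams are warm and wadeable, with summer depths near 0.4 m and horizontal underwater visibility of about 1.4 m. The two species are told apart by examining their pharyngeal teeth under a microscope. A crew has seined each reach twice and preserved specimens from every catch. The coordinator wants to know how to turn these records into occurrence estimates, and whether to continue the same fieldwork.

A record arises only when a species occupies the reach, is encountered, and is correctly identified. Write ψ for occupancy probability, e for encounter probability given presence, and c for identification probability given an encounter. Per-visit detection is then p = e × c.

When minnows are recognizable underwater and visibility exceeds 1 m, c is high for both snorkeling and seining. Encounters decide the matter, and they generally favor snorkeling over a small seine. Here, however, identification depends on teeth seen under a microscope. A snorkeler's c is effectively zero, however many fish pass by, so the crew should keep seining.

For two independent visits with constant p, two detections have probability ψp². Exactly one has probability 2ψp(1 − p). None has probability ψ(1 − p)² + (1 − ψ), which combines missed fish with true absence.

For each species, multiply the appropriate terms across reaches and maximize the product to estimate ψ and p. Where conditions vary, let logit(p) depend on clarity, depth, velocity and temperature. Then choose enough seining visits, k, to make (1 − p)^k acceptably small.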